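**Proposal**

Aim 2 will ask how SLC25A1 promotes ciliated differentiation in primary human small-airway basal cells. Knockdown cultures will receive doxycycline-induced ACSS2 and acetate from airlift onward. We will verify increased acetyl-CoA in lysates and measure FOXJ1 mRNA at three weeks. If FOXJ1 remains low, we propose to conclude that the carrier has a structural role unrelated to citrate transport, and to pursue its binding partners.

**Review**

This aim excludes a pathway because a substitute for its product fails. That inference holds only if the substitute reaches the same destination. Within cells, production and use can be closely coupled, and measuring the combined stock says nothing about delivery.

The substitute here is acetyl-CoA from ACSS2, and the destination is presumably chromatin at ciliary lineage genes. Low FOXJ1 could persist even if citrate transport explained the entire defect. The search for binding partners would then rest on a false negative.

Indeed, in airway basal cells with deficient citrate export, ACSS2 and acetate aggravate the loss of ciliated cells, although total acetyl-CoA goes up with the enzyme. ACSS2 and ACLY probably maintain functionally separate pools. That remains an inference, and overexpression may cause damage of its own.

I recommend two direct tests. Re-express knockdown-resistant wild-type SLC25A1 beside the transport-dead R282H mutant, at similar protein levels. Rescue by the wild type alone would implicate transport. Then replace the citrate itself, expressing SLC13A5 because basal cells have very little. Compare cultures with and without added citrate and confirm an intracellular rise. Assess FOXJ1 promoter accessibility around day 2, and ciliated area and FOXJ1 mRNA at three weeks. Expect partial rescue from transporter plus citrate, and none from the transporter alone.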